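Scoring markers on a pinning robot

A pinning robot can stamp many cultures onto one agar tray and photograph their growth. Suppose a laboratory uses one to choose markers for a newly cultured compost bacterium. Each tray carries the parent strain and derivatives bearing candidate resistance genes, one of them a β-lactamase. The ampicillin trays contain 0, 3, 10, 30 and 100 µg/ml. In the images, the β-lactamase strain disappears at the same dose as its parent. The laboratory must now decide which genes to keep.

Keep the β-lactamase under consideration until it has been tried with a related drug and in liquid. However precisely the robot measures spots, its images describe one drug on one medium. A gene that gives no advantage on ampicillin agar can still select on carbenicillin agar or protect cells in broth, as ampR does in *Eubacterium limosum*. The useful range may also be less than twofold wide, which fits easily between trays at 10 and 30 µg/ml.

1. Place the gene behind a strong promoter, on a plasmid held by a second marker known to work.
2. Prepare separate tray series for ampicillin and carbenicillin at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, plus a drug-free tray. A dose found for one analogue does not apply to the other.
3. Pin the marked strain on one half of every tray and the control on the other, at matched densities.
4. Record the lowest dose that completely stops the control and the highest at which the marked strain grows. These are the edges of the selection window. Where both strains vanish together, add doses in the interval just below that step.
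5. Run both series in broth, since maintaining a culture may require a different drug or dose from isolating colonies.
6. Spread fresh transformants and a no-DNA control at a dose inside the window, and confirm the plasmid in the colonies. Pinned spots are crowded and can exaggerate resistance.
7. Enter a separate result for each drug and medium. The present images support only "no selection on ampicillin agar at the doses tested."

If every combination fails, try another gene against the same drug. Carbenicillin is not always the better choice, and windows must be measured in each host. Candidates that already select cleanly need none of this additional work.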